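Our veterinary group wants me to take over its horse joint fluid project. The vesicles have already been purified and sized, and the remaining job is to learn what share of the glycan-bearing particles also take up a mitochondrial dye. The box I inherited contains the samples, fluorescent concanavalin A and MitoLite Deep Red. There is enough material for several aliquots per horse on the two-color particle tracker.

My main decision is when each reagent goes in. Binding different things doesn't make them compatible: starting both at once can hide nearly all MitoLite-positive particles, and I might mistake that for joint biology. So MitoLite goes first, with the lectin following about an hour later.

I can't assume that timing suits horse samples. I'll keep an aliquot for each dye alone, matching concentration and exposure, and see whether each channel's share of scatter counts holds up after double labeling. A drop beyond my repeat variability means trying less lectin or a longer head start.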